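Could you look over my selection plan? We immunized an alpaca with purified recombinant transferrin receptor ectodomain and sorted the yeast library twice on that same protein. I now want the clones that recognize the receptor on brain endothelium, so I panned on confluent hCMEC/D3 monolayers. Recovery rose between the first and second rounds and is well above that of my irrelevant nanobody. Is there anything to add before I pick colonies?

You can go ahead and pick. Rising recovery on monolayers can mislead when a library was raised or sorted on tissue membranes, such as those from brain microvessels. Those preparations can carry extracellular matrix, and the resulting matrix binders stick to what cultured cells deposit. Such pools call for subtraction on decellularized target-cell matrix from the first round.

Your alpaca and your sorts saw only purified receptor, so neither step enriched matrix binders. A week spent making matrix plates is unnecessary, and your comparison with the irrelevant nanobody can be read in the usual way.

1. Plate the second-round output, pick a 96-well plate of colonies, and sequence them to identify unique clones.
2. Induce each unique clone and confirm that it binds labeled ectodomain.
3. Test each on monolayers at 4°C in PBS with 1% BSA, alongside the irrelevant nanobody.
4. Express the best as soluble proteins and stain live cells.
5. Confirm specificity by checking that excess ectodomain or receptor knockdown reduces the staining.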